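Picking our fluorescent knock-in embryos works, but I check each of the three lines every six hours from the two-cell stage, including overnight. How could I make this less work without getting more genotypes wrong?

Replace the repeated checks with one scoring session per line, at the latest stage your experiment allows. The earliest checks are the least informative, since carriers may not yet glow and maternal protein can make non-carriers look positive.

1. Use your existing records to find when each line's calls stop changing, then add about six hours of margin. Calibrate each line separately, because even the same PGK promoter can come on a day or more apart at different loci. If records are thin, start from when the embryo strongly transcribes each host gene, since PGK onset can follow it.
2. Put those times in working hours. If the windows overlap, score all three lines together. Consistent hCG and mating times will help keep them predictable.
3. Save fixed imaging settings for each line and include wild-type embryos of the same stage.
4. Sort into positive, negative and uncertain. Recheck only uncertain or developmentally delayed embryos, later that day or the next morning.
5. Before dropping the old schedule, compare both methods on two or three litters per line, recording the single-session call blind and confirming by PCR. Afterwards, spot-check occasionally and investigate any sustained drift from the expected ratio.

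Where possible, pass the reporter through the father to avoid maternal carryover. If homozygous males are healthy and fertile, crossing them to wild-type females makes every embryo a carrier and removes sorting altogether. If you really need the time of onset, use automated time-lapse imaging and review it in the morning.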